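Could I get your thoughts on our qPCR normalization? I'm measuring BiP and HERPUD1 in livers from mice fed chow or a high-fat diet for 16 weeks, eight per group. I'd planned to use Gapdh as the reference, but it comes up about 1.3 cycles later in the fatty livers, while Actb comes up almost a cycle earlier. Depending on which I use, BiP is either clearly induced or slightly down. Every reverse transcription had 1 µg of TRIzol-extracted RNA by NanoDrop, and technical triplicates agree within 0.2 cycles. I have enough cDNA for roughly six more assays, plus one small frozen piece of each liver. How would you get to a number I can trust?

I'd normalize to the geometric mean of two or three references validated in these livers. Gapdh and Actb disagree by about 2.3 cycles, or fivefold, and input differences alone can't move them in opposite directions. Tight triplicates only establish good pipetting.

Spend four assays on Ppia, Tbp, Hprt and Rplp0, keeping two in reserve. Duplicates will stretch your cDNA. Put all 16 samples on one plate per gene, with a pooled dilution series to confirm 90 to 110% efficiency. Choose using NormFinder with diet as the grouping, aiming for group differences below about half a cycle.

If all four shift together, suspect the RNA, since fatty liver extracts less cleanly and phenol inflates NanoDrop readings. Check concentration by Qubit and integrity by electrophoresis. If quality is poor, re-extract half of every frozen piece, spinning the homogenate and removing the fat layer before chloroform, then finishing on a column with DNase.

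Do statistics on each mouse's ΔCq, and report fold change with a confidence interval, checking that the conclusion holds with each chosen reference. If the references still disagree, use digital PCR per ng of fluorometrically measured RNA. Save the remaining tissue for a BiP blot normalized to total protein, bearing in mind that little or no induction is plausible with this diet.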